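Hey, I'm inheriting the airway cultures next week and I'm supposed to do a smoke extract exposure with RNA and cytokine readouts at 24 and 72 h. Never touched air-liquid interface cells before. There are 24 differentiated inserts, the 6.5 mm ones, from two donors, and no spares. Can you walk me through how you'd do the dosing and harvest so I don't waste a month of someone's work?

I'd use one dose: two donors, vehicle or smoke, two harvests and two inserts each takes 16 inserts. Use four more to check tolerability and practise extraction first, and keep four in reserve. Get the outgoing owner's feeding schedule and watch them handle the cultures.

Bubble one research cigarette through 10 mL medium, call that 100%, filter, and use within 30 minutes. Record absorbance at 320 nm to match batches. Pilot 2.5% and 10% on each donor for 72 hours, choosing the highest dose that preserves ciliary beating and TEER without leaking.

Wash mucus off with warm PBS the day before dosing, never touching the membrane. Dose in about 500 µL basal medium, leaving the top dry. Apical dosing better mimics inhalation, but needs brief exposures because submersion stresses the cells. Renew treatment and vehicle daily, saving the medium so each cytokine sample covers 24 hours.

At harvest, spin the basal medium and freeze aliquots at −80°C. IL-8 is a good first readout. Rinse each insert with cold PBS, lyse with two successive 175 µL portions of RLT plus mercaptoethanol, scraping gently, then pool, vortex and freeze. Check CYP1A1 by qPCR to confirm exposure, and report the donors separately, since inserts are technical replicates.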